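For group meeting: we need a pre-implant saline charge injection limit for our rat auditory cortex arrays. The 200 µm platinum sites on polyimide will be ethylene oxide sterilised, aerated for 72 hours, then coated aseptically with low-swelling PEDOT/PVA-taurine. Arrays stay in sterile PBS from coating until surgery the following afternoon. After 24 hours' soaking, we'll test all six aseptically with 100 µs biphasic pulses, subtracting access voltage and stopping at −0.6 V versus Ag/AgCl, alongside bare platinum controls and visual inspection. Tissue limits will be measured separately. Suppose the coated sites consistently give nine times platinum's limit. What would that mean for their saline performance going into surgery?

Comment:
The ninefold figure is useful if the electrodes we measure are in the same state as those we hand to the surgeon, so we should look for anything that separates the two. Sterilisation could, since ethylene oxide processing might alter a hydrogel or its conducting polymer. Here, though, both the gas exposure and the 72 hours of aeration finish before the coating exists, and nothing afterwards requires resterilising it.

Hydration is the more serious candidate. A PEDOT hydrogel takes up water, exchanges ions and sheds loosely held material when first immersed, so a reading straight after coating could mislead us. Ours comes after 24 hours in PBS, and surgery is the afternoon after coating, so test and implantation fall within hours of each other. The arrays never dry in between. Swelling could also lift a coating from platinum, but this formulation swells little, and most of that strain will have developed before we pulse and inspect it. Ageing over weeks has no bearing on this short interval.

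We might also wonder whether the measurement flatters the coating. At 100 µs, much of the voltage excursion is resistive drop, and only part of the polymer's capacity is accessible. Subtracting access voltage deals with the former, and measuring with real pulses captures the latter. The platinum controls share the same cutoff of −0.6 V, and a large advantage is physically reasonable because PEDOT stores charge throughout its volume, whereas platinum works at its surface.

Finally, could testing itself spoil them, or miss a poor array? Brief biphasic pulsing stopped at that conventional limit is unlikely to do damage, handling is aseptic, and all six are measured, so we aren't extrapolating from a spare.

We can therefore take the result at face value, with good confidence. The coated sites would go into surgery with about nine times bare platinum's saline charge injection limit under these pulse conditions, and we should report that as our pre-implant value and proceed.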